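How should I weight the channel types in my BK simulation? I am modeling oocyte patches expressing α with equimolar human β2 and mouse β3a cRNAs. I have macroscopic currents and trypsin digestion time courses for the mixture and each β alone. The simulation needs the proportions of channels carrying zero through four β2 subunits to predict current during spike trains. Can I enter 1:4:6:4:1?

Those weights assume that half the incorporated subunits are β2. In oocytes, however, human β2 outcompetes mouse β3a by roughly fourfold or more, even though β3a expresses well alone. A fourfold advantage would make about 40% of your channels pure β2 under random mixing, whereas you would enter about 6%.

Your equimolar currents will be too β2-like to pin down that advantage. Collect digestion curves at β2:β3a ratios of 1:4, 1:8, 1:12 and 1:24, with β2:α near 1:1 and common stocks and oocytes. Write p = sQ2/(sQ2 + Q3), where Q2 and Q3 are the injected amounts.

Normalize steady current to its fully digested value, and take a = exp(−t/τ2) and b = exp(−t/τ3) from matched single-β controls. Fit every ratio together, varying only s, first with [1 − pa − (1 − p)b]^4 for mixing and then with p(1 − a)^4 + (1 − p)(1 − b)^4 for segregation.

If the residuals favor mixing throughout, weight channels containing k β2 subunits by C(4,k)p^k(1 − p)^(4 − k). Treat these weights as approximate, because independent assembly remains unproven.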